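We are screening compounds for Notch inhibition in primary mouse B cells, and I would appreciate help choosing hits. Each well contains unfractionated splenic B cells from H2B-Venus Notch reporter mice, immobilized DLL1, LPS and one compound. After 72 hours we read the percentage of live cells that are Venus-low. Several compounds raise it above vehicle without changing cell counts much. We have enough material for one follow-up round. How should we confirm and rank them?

Use that round to find out whether your hits promote plasma cell differentiation. B cells further along that path are more frequently Venus-low even when they have divided the same number of times. A compound could therefore score without acting directly on Notch, and similar cell counts would not reveal this.

1. Profile the input by subset. If Venus is bimodal, set the boundary in the dip and note the dim frequency and the bright population's median. Something like half of marginal zone cells will be dim while still rich in Hes1. Their elevated Ki-67, Irf4 and Blimp1 suggest a head start, so a compound favoring them could also score.
2. Repeat treatment with a far-red proliferation dye, including vehicle and a known Notch inhibitor. Display Venus against the dye. In vehicle, expect most cells to lose brightness as they divide and a minority to keep it.
3. Stain for CD138 and bin each division peak by its level. Expect more Venus-low cells in higher bins. Rank compounds by their difference from vehicle within matching peaks and bins, and report shifts between bins separately. This is the step most likely to change your ranking.
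4. Quantify Hes1, Dtx1 and Notch2 in sorted low and high fractions at matched CD138. Plasma cells turn these transcripts down anyway, so a whole-well decrease would not confirm a direct inhibitor. Persistent targets are not proof of Notch activity either, because they have other regulators.
5. For the finalists, treat presorted bright and dim cells in separate wells. Subtract background and calculate F0/2^n from initial fluorescence F0 and division count n, keeping only generations predicted above background. Readings beneath this suggest accelerated loss. Readings above it suggest continued synthesis, which is plausible on DLL1, so include ligand-free wells.

This final test is a proposed control. The association comes from one reporter strain and has no established mechanism, so let your vehicle wells show how large it is.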